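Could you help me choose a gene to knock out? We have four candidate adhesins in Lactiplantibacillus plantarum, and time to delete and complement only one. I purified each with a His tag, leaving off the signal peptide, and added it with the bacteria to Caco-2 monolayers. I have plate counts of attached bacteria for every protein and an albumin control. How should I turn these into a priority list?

Most people would rank the proteins by how much they lower the counts, but that could put your best candidate last. A full-length adhesin can rebind bacteria and fasten them to the monolayer, sometimes increasing attachment by an order of magnitude. Leaving off the signal peptide does not necessarily prevent this. I would proceed as follows.

1. Stain bacteria and Caco-2 cells separately with each protein and anti-His antibody. Compare them with antibody alone by flow cytometry.
2. Trim any protein that binds both to its predicted ligand-binding domain. Adjust the ends until bacterial staining is at background and Caco-2 staining persists. Your ranking depends most on this step.
3. Repeat the assay with each fragment, its full-length parent and albumin together. Add 0.1–10 µg/ml with the bacteria for an hour, or more if needed for saturation.
4. Calculate R as bacteria per cell relative to albumin, and rank the validated competitors by percent inhibition, 100 × (1 − R).

A candidate whose parent raises attachment while its fragment lowers it deserves a high place. Paralogs may share the blocked sites, so you still need the knockout.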